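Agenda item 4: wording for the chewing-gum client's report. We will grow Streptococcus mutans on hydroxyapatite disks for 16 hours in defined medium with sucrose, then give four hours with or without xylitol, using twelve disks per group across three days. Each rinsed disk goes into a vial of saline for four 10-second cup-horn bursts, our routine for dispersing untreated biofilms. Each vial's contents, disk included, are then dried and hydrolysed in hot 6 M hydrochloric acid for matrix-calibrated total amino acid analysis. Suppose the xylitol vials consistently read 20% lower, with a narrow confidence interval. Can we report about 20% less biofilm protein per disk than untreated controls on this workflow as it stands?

The step that invites suspicion is the sonication, because we established it on untreated biofilms. Xylitol could change the matrix and therefore how readily cells leave the disk. If we were sampling the suspension, unequal release could easily masquerade as a 20% difference. Here, though, we dry and hydrolyse everything in the vial, disk included. Hot 6 M acid dissolves hydroxyapatite, so protein that stayed attached is counted along with protein that came off. A cup horn also puts no probe into the liquid to carry material away.

Could the chemistry favour one group? Dissolved calcium phosphate and saline can affect amino acid measurement, but both groups carry the same load and the calibration is matrix matched. Carbohydrate can cause some amino acid loss during hydrolysis, yet rinsing removes most free xylitol, which is nonreducing anyway. Tryptophan destruction applies to both groups. Cell wall peptides contribute to the total, as is usual for this measure of bacterial protein, and would have to change drastically to explain a fifth of it. Defined medium leaves little concern about adsorbed broth proteins.

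That leaves the rinse, the only point where biofilm can escape measurement. Treated biofilm might shed more readily, but what remains on a rinsed disk is the ordinary meaning of attached biofilm, so that would be a real difference. Twelve disks per group over three days, with a consistent effect and a narrow interval, make a single odd batch implausible. Our wording also claims only an amount relative to controls, which holds whether growth slowed or material detached.

Yes, we can report it with confidence on the workflow as it stands: "After four hours with xylitol, rinsed disks carried about 20% less S. mutans biofilm protein per disk than untreated controls, measured by total amino acid analysis."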